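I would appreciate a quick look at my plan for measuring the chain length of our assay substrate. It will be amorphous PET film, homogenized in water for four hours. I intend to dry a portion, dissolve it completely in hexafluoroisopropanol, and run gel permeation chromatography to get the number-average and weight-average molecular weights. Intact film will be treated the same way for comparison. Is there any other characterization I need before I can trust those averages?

Dissolve both samples completely, just as you propose, and run them without further characterization.

The time to look harder at homogenized film is when you use it as a solid and want to claim that it is equivalent to the original. Prolonged homogenization in water lowers its mobile amorphous fraction and raises its rigid amorphous fraction, and a crystallinity measurement does not reveal that. Your column, however, receives a solution. Those fractions describe how chains are constrained within the solid, and they cease to exist once the chains are dissolved. Their former ratio cannot influence the molecular weight you measure, so calorimetry would add nothing to this result.

Prepare the two solutions at the same concentration in your usual eluent, confirm that no solid remains, and filter them. Inject replicates in the same sequence as your calibration standards, and process every trace with the same baseline and integration rules. Then report the two averages and the dispersity for each sample, and compare the homogenized and intact film directly.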